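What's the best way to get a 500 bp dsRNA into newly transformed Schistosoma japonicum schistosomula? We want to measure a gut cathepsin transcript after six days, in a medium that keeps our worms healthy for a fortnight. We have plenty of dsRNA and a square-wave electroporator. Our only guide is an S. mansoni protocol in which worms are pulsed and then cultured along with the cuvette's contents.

Best answer: People usually fret about keeping the larvae alive, but your medium covers that. Notice instead that your guide offers two ways in, one forced and one passive, and never separates them. Such methods get named after the forced step even when the passive one supplies most of the dose.

Here the passive route is days of contact with carried-over dsRNA. Assume that the pulse has loaded the worms, move them to clean medium, and you could wrongly write off the target.

In newly transformed S. mansoni, soaking alone can remove over 75% of gut and tegument transcripts, probably by way of swallowing. A pulse followed by washing removes just 0–15% and about 50%, respectively. Even in that species labs get mixed results, so for yours this is only a suspicion.

Settle it with four arms: soak only, pulse then soak, pulse then wash, and pulse before adding dsRNA. Start with 30 µg/ml for six days in the soaks, and match every arm with irrelevant dsRNA. The washed arm estimates what the pulse achieves alone. If plain soaking equals the best arm, use that.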